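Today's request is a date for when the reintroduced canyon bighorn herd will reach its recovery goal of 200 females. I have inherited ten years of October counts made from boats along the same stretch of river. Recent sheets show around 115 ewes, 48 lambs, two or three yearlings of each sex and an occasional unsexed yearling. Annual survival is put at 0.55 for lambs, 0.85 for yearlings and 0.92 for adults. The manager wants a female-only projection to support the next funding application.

Two or three yearling females is far too few. With the same coverage each year, 48 lambs should leave about 48 × 0.5 × 0.55, or 13. The equally small male count doesn't comfort me, since young rams also look like ewes. I can't prove it from these sheets, but the missing animals are probably in the ewe column. I'll repeat that comparison for every year.

If I gave only adults the recorded lambs per ewe, I could lose around a fifth of the lambs and a few percentage points of growth. That would push the recovery date back by years.

So I need a ratio that doesn't care what a yearling was called. Each year's R will be lambs over the sum of ewes and female, male and unsexed yearlings.

The essential partner to this is multiplying R by the same kinds of animals in the projection. Female lambs are 0.5 × R × (A + 2Y), with A and Y the adult and yearling females present in that same October. Half the lambs are female, and Y goes in twice because my model has no yearling males of its own.

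For the matrix, I use next October's R. If that is 0.40, the lamb, yearling and adult entries are [2 × 0.5 × 0.40 × 0.55, 0.5 × 0.40 × 0.85, 0.5 × 0.40 × 0.92], or [0.22, 0.17, 0.184]. The first entry doesn't mean that lambs breed. They will simply be yearlings in the next denominator.

I can check this on paper. A herd of 96 adult ewes, 12 yearlings per sex and 48 lambs gives R = 0.40, and 0.40 × (96 + 24) returns all 48.

I'll ask whether independent data show unequal encounters with the yearling sexes, in which case 2 becomes one plus males per female. Then I'll project to 200, splitting the starting count by expected ages and sexes, and note that lambs missed from the boats remain unaccounted for.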